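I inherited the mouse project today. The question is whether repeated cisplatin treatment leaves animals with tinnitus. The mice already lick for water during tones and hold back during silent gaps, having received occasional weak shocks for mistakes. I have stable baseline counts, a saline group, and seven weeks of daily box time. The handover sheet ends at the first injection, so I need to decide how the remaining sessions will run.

I should keep each mouse's mild, intermittent shock unchanged after dosing, including in the saline group. Dropping it would erode suppression, and ordinary licking would cross the baseline cutoff as false tinnitus. Limited punishment can hold controls down while letting tinnitus-like licking show.

Before dosing, I will confirm that baselines were collected with at most half of silent licks shocked, two shocks per preceding tone and ten per session, and then lock those settings. They come from noise-exposed rats, so I must check that saline mice stay within cutoff throughout.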